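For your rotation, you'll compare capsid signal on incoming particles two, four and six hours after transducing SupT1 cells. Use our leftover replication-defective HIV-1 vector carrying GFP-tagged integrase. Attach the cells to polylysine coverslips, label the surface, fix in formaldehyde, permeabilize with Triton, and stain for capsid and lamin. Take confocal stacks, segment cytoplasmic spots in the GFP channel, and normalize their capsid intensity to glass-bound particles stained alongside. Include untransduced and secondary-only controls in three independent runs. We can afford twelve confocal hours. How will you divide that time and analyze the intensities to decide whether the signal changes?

Twelve hours gives me four per run. A SupT1 cell is about 10 μm across, so I need around 40 slices, perhaps three minutes per four-channel stack. Fifteen fields with several cells each should yield hundreds of spots per time point, even at a few particles per cell. If individual intensities vary by 50%, that fixes the average to within several percent, so differences between runs will probably limit me more than microscope time. Glass-bound particles correct for staining and laser variation, while the controls cover autofluorescence and nonspecific secondary binding.

I am less comfortable with what counts as cytoplasmic. An unfused virion in an endosome lies beneath the surface label, contains GFP-integrase and stains for capsid after Triton. Such particles could easily be half my spots at two hours, depending on the envelope. Only about half a virion's capsid protein forms the core, and the rest disperses at fusion. If staining tracks content, a fall in the endosomal share from 60% to 20% would lower mean intensity by a quarter without any cytosolic core changing. Those shares are guesses, but the artifact could match the effect I am seeking, and more imaging would not remove it.

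I will therefore make the surface label a fixable membrane probe such as mCLING, present throughout transduction so that it also marks endosomes, and spend the first hour confirming that it survives our Triton step. Each run then gets 220 minutes, with 50 per time point, 40 for glass-bound particles and controls, and 30 for setup. Using coded images, I will measure background-subtracted, normalized capsid intensity in membrane-negative GFP spots outside the lamina, retaining those with no detectable capsid. I will plot the distributions and estimate the two-to-six-hour change from the three paired run medians, calling it a change if its confidence interval excludes zero.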